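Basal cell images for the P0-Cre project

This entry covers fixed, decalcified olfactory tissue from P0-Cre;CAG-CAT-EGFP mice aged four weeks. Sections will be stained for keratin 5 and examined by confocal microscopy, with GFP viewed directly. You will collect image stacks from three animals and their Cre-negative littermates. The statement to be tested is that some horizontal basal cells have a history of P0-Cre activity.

1. Match the reporter to the claim. Native fluorescence in this cross misses receptor neurons that amplified ROSA26-lacZ staining detects, for unresolved reasons. Excluding a cell type would call for that second reporter. This claim rests on positive basal cells, which both reporters label, so one is sufficient.

2. Process and image the littermates identically. Their background sets the threshold and keeps autofluorescence from being scored.

3. Find flat, keratin 5-positive cells against the basal lamina. Follow each through the stack, so that GFP in an overlapping cell is not assigned to it.

4. Confirm positives in each animal. Labelling results vary from lab to lab, and the statement must rest on your sections.

5. Draw no conclusion from dark cells. Negatives need further controls, and even early ubiquitous Cre verifies only expression. A late or inducible driver needs its own stage tested, beside a ROSA26 reporter.

6. Report the double-positive cells as evidence of Cre history, which alone does not prove neural crest origin. Complete the work with the existing cross.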